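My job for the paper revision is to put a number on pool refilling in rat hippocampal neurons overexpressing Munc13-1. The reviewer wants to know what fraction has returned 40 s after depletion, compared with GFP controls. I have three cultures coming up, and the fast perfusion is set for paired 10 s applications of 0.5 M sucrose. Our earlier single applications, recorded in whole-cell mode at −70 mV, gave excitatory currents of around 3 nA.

Ordinarily I would divide charge two by charge one and call that the answer, but this assumes the recording is unchanged between them. Sucrose can leave access resistance about twice as high by the second application, which steals driving force and understates recovery. That estimate has little independent support, so I must see what happens in my cells.

For a fully refilled pool, the peak ratio is approximately 1/(1 + I × ΔR/V), where I is the first peak, ΔR the added uncompensated resistance and V the nominal driving force. Going from 7 to 14 MΩ at 3 nA and 70 mV would give 0.77. Charge should be less distorted, but I cannot ignore this.

First, and most importantly, I will put a 5 mV hyperpolarizing step about 100 ms before every application. The step size over the peak capacitive current gives access resistance. An end-of-recording check could miss a rise that reverses.

Second, I will decide exclusion limits before patching, compensate wherever it stays stable, and tabulate both resistances and their ratio by group.

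Third, I will calculate I × R for each response, with R uncompensated. Where that is a sizable share of V, I will replace each sample's magnitude with I/(1 − I × R/V), then subtract the steady current and integrate. This only tests sensitivity, since it assumes linear conductance and overlooks dendritic errors and resistance drift within a pulse.

Fourth, I will plot recovery against I × ΔR. If it slopes downward, I will try partial block with a slowly dissociating antagonist and see whether the ratio climbs.

Fifth, I will record both groups under identical conditions and compare their resistance changes. If overexpression enlarges the currents, even equal changes will penalize that group more.

The reviewer will get relative recovery of sucrose-evoked charge at 40 s. An absolute fraction would additionally require complete depletion and no residual desensitization.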